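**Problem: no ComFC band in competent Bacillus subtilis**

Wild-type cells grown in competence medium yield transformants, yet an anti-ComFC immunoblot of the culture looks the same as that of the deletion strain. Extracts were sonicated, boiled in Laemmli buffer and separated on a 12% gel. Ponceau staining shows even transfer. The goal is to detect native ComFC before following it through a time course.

Most people first add more antibody, but that will not restore signal lost during sample preparation. Although ComFC is small and globular, boiling can make this membrane-associated protein undetectable.

Sonicate fresh cells on ice with protease inhibitors and add reducing Laemmli buffer. For each strain, blot equal aliquots side by side, one left at room temperature for 10–15 minutes and one held at 95 °C for 5 minutes. A band unique to unheated wild type means boiling caused a false negative. Evidence is limited and homologues may differ, so use whichever treatment gives the stronger specific band.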